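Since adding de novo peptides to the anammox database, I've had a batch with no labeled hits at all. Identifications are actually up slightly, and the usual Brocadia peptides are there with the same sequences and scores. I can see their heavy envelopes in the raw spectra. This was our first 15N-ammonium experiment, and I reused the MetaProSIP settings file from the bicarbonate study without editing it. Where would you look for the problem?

The labeling element is almost certainly still set to carbon. Change labeling_element from C to N in the MetaProSIP settings and rerun that step on one sample with obvious heavy envelopes. You can keep the existing identifications, since the unchanged Brocadia sequences and scores argue against the new database being responsible.

Each 15N adds 0.9970 Da, whereas each 13C adds 1.0034 Da. That 6.3 mDa difference accumulates, so ten heavy atoms in a 1,500 Da peptide put the peak about 40 ppm from where the software is looking, well outside a typical 10 ppm tolerance. Peptides also contain far fewer nitrogens than carbons, so the predicted envelope shapes are wrong too. You can confirm this in the raw data, where adjacent peaks in a strongly labeled, doubly charged envelope should be about 0.499 m/z apart rather than 0.502.

If the rerun is still empty, check the log to see that it used the edited file, then look at the other inherited thresholds. Keep the mass tolerance near 10 ppm for Orbitrap data, and temporarily lower correlation_threshold and decomposition_threshold to about 0.5. If your known peptides appear, inspect their fits and choose final cutoffs that leave an unlabeled control negative. If the heavy and light forms elute slightly apart, relax xic_threshold as well.

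Should even those peptides be missing from the output, check that identifications are being mapped to features and that the protein accessions were indexed against the expanded FASTA. As a fallback, you can estimate enrichment by hand for a few strong peptides. Divide the increase in the envelope's mean neutral mass over the unlabeled form by 0.997 times the nitrogen count to get the excess 15N fraction.

Once it works, save a separate nitrogen settings file and change any downstream natural abundance baseline from about 1.1% to 0.37%, or you will undercall weak labeling.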